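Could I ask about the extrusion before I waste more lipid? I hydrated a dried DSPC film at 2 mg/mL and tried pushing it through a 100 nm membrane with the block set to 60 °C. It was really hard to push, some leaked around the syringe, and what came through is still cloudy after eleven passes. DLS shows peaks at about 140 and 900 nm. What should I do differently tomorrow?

Go hotter, to 65–70 °C. DSPC melts at about 55 °C, and with the block at 60 °C the syringes can easily be below that. Gel-phase lipid clogs the membrane, and forcing it causes leaks or tears, which would explain the 900 nm population.

Hydrate with preheated buffer at 65–70 °C for 30–60 minutes, vortexing periodically. Five freeze-thaw cycles, thawing at that temperature, will make extrusion easier. Your 2 mg/mL is fine.

Fit a fresh membrane and supports, and test with buffer alone to save lipid. A leak at this stage means a loose fitting or worn seal, while almost no resistance suggests a torn membrane. Let the loaded extruder and syringes equilibrate for 10 minutes, then make 21 slow passes, collecting from the side opposite the one you loaded. If it's still stiff, stop and go through 400 or 200 nm first.

Expect a translucent, slightly bluish suspension with one peak around 110–140 nm and a PDI near 0.1. Run DLS promptly, because pure DSPC vesicles can aggregate after cooling. If the large peak only appears later, adding a few mol% DSPG or PEG-lipid helps, if your experiment allows it.

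You can probably reheat and re-extrude today's batch, so use it for the trial run. DLS overweights large particles, so it may be better than it looks.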